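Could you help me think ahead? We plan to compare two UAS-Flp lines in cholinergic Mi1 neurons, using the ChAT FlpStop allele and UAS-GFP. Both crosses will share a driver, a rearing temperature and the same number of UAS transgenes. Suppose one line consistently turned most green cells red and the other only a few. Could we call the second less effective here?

Competition for GAL4 is the usual worry, but your crosses carry equal numbers of UAS transgenes. More interesting is that your reporter sits inside another gene, since a readout with requirements of its own can hide real activity. To mislead you that way, the locus would have to prevent labelling in these cells. Gad1 and VGlut insertions do stay dark in Mi1, probably because those genes are shut down there.

Mi1 uses ChAT to make its transmitter, however, and that allele labels most Mi1 cells. Your better cross would itself show that the locus permits labelling. So yes, you could call the second line less effective under these conditions. Score the red fraction of green cells per brain, and compare the lines as planned.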